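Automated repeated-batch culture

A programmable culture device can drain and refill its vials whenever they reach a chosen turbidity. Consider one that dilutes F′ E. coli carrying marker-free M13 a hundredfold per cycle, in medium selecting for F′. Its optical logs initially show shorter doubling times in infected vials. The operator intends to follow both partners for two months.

Automated dilution, like manual transfer, can leave most populations without phage despite the growth benefit and plasmid selection. At each refill, supply all vials, including controls, with uninfected ancestor freshly grown from frozen stock. Start with one ancestral cell per 99 retained cells, counting each as volume times density. New infections probably sustain production. Because the minimum dose is unknown, pilot several fractions, including zero.

Doubling times can remain short after phage loss. Therefore, spot each vial's filtrate on susceptible ancestor every five cycles and at the end, checking negatives by PCR.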